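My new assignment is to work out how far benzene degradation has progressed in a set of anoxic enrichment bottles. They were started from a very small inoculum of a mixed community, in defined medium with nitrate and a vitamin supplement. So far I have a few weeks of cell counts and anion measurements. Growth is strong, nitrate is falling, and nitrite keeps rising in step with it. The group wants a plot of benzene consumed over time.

This pattern can develop without any benzene being touched. Heavy dilution leaves few degraders, and their neighbours can multiply and reduce nitrate while they remain inactive. Vitamins are the suspected fuel, although the evidence is circumstantial and other donors may contribute. I shouldn't rule that out just because the supplement looks dilute.

My provisional report must therefore say that nitrate is being reduced and that probably little or no benzene has gone. Dividing nitrite by 10 or 15 could make an intact dose look substantially consumed. I actually expect degradation to coincide with a flattening nitrite curve. By then, even background-corrected nitrite could understate consumption severalfold at the theoretical yield.

The requested plot has to come from gas chromatography, so booking the instrument is my priority. I'll sample plenty of replicates and set up three controls, omitting the inoculum, the benzene or the vitamins.

From every bottle sampled, I also need nitrate and nitrite. A graph of nitrite versus nitrate consumed will show where the one-for-one relationship ends. A graph of benzene versus nitrite will tell me whether degradation begins at the same place. I can't borrow that transition value from another culture.

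Since matching bottles may start far apart in time, I'll sort them into untouched, degrading and depleted groups before averaging anything.

Total counts won't tell me which group a bottle belongs in. To see the degraders grow, I'll multiply those counts by each taxon's copy-number-corrected 16S fraction. Peptococcaceae are worth watching, though my community may differ.

My last check is attribution. Comparable nitrite in the bottles without benzene would implicate other donors. Taking denitrification as the onward route, I'll calculate electrons accepted as 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). The surplus over those controls should roughly match 30 electrons for each benzene lost, once I allow for cell material.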